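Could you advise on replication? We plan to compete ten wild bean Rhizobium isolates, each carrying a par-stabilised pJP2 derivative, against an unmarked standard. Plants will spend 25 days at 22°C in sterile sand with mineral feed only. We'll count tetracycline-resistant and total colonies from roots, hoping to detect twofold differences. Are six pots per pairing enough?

Before choosing a number, consider that your tag must survive many divisions with nothing selecting for it. Cells that discard an extra load can spread. Yeast with a repeated promoter on their editing plasmid give large, poorly edited colonies, probably by deleting the costly machinery.

Your plasmid-free cells would be counted as the standard. Half retention would fake a threefold disadvantage, however many pots you used.

RK2 par genes fail to secure these plasmids in roughly a quarter of wild isolates tested. So first grow each marked isolate alone on beans, plate nonselectively at day 25, and patch at least 100 colonies onto tetracycline. Wherever loss appears, identify sensitive colonies from mixtures by strain-specific PCR. Then set replication from the variance of corrected pilot counts.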